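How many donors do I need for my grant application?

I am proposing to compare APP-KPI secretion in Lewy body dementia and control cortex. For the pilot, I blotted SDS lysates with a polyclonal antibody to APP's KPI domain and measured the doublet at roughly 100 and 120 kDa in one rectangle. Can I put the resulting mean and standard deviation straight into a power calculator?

Remeasure first, because those statistics may describe a mixture. Anti-KPI can detect a 100 kDa band, perhaps immature APP or APLP2, that sAPPα and sAPPβ antibodies do not recognise. Evidence is limited, so co-probe your lysate with cleavage-specific anti-sAPPα and keep only the KPI band overlapping its upper band. In SDS lysates, even that band can contain full-length APP, so its variance suits only a study of pooled APP-KPI. For secretion, base the calculation on the upper bands detected by cleavage-specific sAPPα and sAPPβ antibodies.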